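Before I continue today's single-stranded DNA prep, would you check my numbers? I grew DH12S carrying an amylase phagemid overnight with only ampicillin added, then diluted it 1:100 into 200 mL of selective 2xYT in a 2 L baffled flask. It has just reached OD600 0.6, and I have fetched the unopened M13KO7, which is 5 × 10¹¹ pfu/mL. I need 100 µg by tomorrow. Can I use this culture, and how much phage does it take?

The amount of ssDNA that DH12S makes with M13KO7 follows the number of cells infected at the start. Trouble therefore arises when helper goes into a thin culture, around OD600 0.05–0.1, which lowers yield several-fold, or when infected cells are diluted, which can erase it. Your starter contained no helper, so your 1:100 dilution was ordinary subculturing. Carry on as usual.

Your flask contains about 0.6 × 8 × 10⁸ × 200 = 9.6 × 10¹⁰ cells. Add 0.6 mL of stock for roughly three phage per cell. A large excess brings no benefit. Keep it at 37 °C for half an hour without shaking, shake for an hour and a half, then add kanamycin to 75 µg/mL and leave that flask shaking overnight.

Tomorrow, proceed with PEG precipitation, SDS lysis and anion exchange. Your target is well within what a good flask provides. Outcomes are not uniform across labs, so first digest the particles from 1 mL with SDS and proteinase K and confirm a strong phagemid band on a gel.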